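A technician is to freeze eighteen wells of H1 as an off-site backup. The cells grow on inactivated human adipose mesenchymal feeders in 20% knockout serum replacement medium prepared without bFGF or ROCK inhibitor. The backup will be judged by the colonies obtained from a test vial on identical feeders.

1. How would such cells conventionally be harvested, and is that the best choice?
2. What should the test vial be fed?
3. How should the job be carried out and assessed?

**Answer 1.** The conventional harvest uses collagenase and scraping to preserve clumps, and here it sacrifices colonies. Although isolated pluripotent cells have a reputation for dying, H1 grown in this way yields more colonies after freezing as Accutase single cells. The mechanism remains an open question.

**Answer 2.** It should receive the same unsupplemented medium for all 12 days of recovery. Adding bFGF looks helpful because it limits differentiation on mouse feeders. On these mesenchymal feeders, however, colony formation by thawed single cells declines as the concentration increases to the standard 4 ng/ml.

**Answer 3.** Assessment needs a count of undifferentiated, alkaline phosphatase-positive colonies, taken by day 12 and before they fuse. It also needs pluripotency markers and a karyotype both before banking and after recovery, since the count cannot establish quality. Once the starting culture passes, the technician should dissociate it with Accutase as the manufacturer specifies, freeze eighteen vials of one well each, and thaw the test vial onto mesenchymal feeders with no bFGF.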